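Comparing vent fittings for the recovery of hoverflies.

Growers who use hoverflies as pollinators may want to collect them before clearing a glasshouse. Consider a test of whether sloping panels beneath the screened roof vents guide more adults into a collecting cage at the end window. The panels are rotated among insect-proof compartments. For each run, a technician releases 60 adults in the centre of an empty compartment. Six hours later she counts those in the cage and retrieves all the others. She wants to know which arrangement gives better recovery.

The natural first move is to compare the proportion caged under each arrangement, and here that is correct.

Such proportions need more care when insects arrive from outdoors through the very openings being modified. A fitting may then admit fewer, reduce the number found in the room and lift the cage's share although its catch is unchanged or smaller. Only the separate cage and room counts can show what happened. In this glasshouse, however, every run starts and ends with 60 hoverflies. One fewer in the compartment is necessarily one more in the cage, and the ordinary analysis applies.

Begin by recording the compartment, date, rearing batch, panel arrangement and number caged for every run. Divide each catch by 60, and plot the proportions side by side for the two arrangements.

Next, fit a logistic regression to the numbers caged and not caged, with terms for arrangement, compartment and date. Treat the run as the unit of replication, because insects released together experience the same light and temperature. If runs vary more than a binomial model predicts, use a quasibinomial or beta-binomial model.

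Then obtain the estimated recovery for each arrangement and the difference between them, with a 95% confidence interval. Multiply the difference in proportions by 60 to express it as extra hoverflies per run.

Last, read the result directly. An interval wholly above zero shows that the panels put more hoverflies in the cage, while one wholly below zero favours leaving them off. An interval that includes both zero and a worthwhile gain calls for more runs.

Experience with vent fittings is mixed from one laboratory to another, so a benefit may not transfer between buildings. Confirm it with a few releases in the glasshouse where the panels will be used.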